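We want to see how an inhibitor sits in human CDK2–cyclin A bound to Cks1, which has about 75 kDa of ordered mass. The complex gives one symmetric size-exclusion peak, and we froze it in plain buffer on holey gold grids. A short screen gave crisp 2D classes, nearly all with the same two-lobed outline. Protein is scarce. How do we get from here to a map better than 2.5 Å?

Each image supplies one central Fourier plane, so matching outlines suggest preferred orientation and missing directions. Tilting one view by θ covers a fraction sin θ, only half at 30°. The particles themselves must therefore turn.

Refreeze at 0.4 mg/mL with 200 µM of a lysine-rich, 21-residue cryo-EM additive peptide resembling cyclin B1's amino terminus. This can enable maps near 2.3 Å, but evidence is limited, so freeze a peptide-free control too. Refine at least 500 movies from each in 3D, and collect fully only with broad angular coverage and unstreaked density.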